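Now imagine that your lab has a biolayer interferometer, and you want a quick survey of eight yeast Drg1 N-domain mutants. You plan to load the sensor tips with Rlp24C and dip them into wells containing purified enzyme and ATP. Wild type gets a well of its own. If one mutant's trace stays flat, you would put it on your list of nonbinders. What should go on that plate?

Put every protein on it twice, purified once without nucleotide and once with 1 mM ADP in all buffers. That choice changes which Drg1 mutants look defective. Your flat-trace mutant can be a binder when purified with ADP, and five minutes with ATP does not close the gap. The difference comes with the protein sample, so switching instruments won't avoid it. Wild type's binding signal drops after ADP purification, which means each set needs its own reference. So load eighteen samples, compare within each set, and write the purification condition beside every call.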